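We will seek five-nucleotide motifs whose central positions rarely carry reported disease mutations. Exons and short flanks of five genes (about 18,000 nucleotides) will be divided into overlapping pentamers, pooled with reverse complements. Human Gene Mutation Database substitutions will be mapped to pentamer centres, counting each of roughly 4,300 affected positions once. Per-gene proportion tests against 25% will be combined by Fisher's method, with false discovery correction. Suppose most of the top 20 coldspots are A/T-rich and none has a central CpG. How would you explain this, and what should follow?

Your pattern fits familiar mutation chemistry. Methylated cytosine in CpG deaminates to thymine, giving transition rates roughly ten times the background, and A:T pairs generally mutate somewhat less often than G:C pairs even outside CpG. Your 25% benchmark is also sensible, since 4,300 of 18,000 is about 24%.

Counting each position once does discard information, but mainly at the hot end, where several substitutions collapse into one. Coldspots consist mostly of positions with no reports, and those remain zero however you count. To overturn the pattern, their few affected positions would have to carry far more alleles than positions elsewhere, which is unlikely.

A more relevant concern is that the database records changes that cause recognised disease. Motifs concentrated in intronic flanks, synonymous positions or tolerant codons will look cold even if they mutate normally. That could move individual motifs substantially, including T-rich ones near splice acceptors, although it would hardly reverse the CpG contrast. Ranking by P value also favours common motifs. With 512 pentamer classes, you average only about 35 occurrences each, or seven per gene, so rare motifs, including many with CpG, have little power to qualify. Exact binomial tests and reported effect sizes will help here.

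I would read the list as motifs depleted of reported disease mutations, most plausibly reflecting the absence of CpG deamination and lower A:T mutability, with coding consequence shaping the precise order. Next, repeat the analysis with exons and flanks separated, using expectations that account for gene, central base and the opportunity for missense, nonsense or splice changes. Then test the leading motifs in other genes and against de novo mutations or rare neutral variants. Those that remain depleted are good candidates for intrinsically low mutability and merit structural or repair experiments.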